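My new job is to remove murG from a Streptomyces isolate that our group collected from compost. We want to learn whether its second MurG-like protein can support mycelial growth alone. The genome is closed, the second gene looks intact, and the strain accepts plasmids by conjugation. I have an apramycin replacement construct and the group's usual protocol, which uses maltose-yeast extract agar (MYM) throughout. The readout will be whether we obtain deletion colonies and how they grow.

Using MYM throughout would confuse two questions: whether I can recover the mutant there, and whether it can grow there. In Kitasatospora viridifaciens, murG deletions need not appear on MYM despite a working backup enzyme, but can be recovered on high-sucrose L-phase medium (LPMA) and then grow normally on MYM. That may not carry over to my isolate, so I will test both media, with a dispensable gene deletion as a delivery control.

I will plate on LPMA, containing 20% sucrose, at 30°C, and overlay with apramycin and nalidixic acid at about 20 hours. Plates stay for up to two weeks. Most importantly, that arm remains on LPMA until I have marker-resistant, backbone-sensitive colonies, because the second crossover is what removes murG. Sensitive PCR must show no intact copy.

Then I will transfer independent mutants promptly to MYM, limiting selection for wall-free variants, and compare them with the parent after a week. If the second protein cannot do MurG's job, I should not expect sucrose to deliver a walled mutant.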